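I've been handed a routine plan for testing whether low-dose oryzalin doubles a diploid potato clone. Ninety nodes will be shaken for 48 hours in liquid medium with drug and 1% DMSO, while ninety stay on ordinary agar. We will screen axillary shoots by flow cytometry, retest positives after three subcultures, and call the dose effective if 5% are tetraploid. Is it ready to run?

The usual worry is that chimeras will pass as tetraploids, but the later retest addresses that. I'm more concerned that the groups differ in their whole experience, while the claim concerns one ingredient. Whatever accompanies an active ingredient can mimic it. A phosphatase tested against plain buffer seems to strip phosphate from many peptides, yet an inactive mutant can also give many hits, for no established reason.

Our agar group is that plain buffer. Any doubling from immersion, agitation or DMSO would push us towards the 5% mark, and we could adopt a useless dose.

In one shrub species, shaking with solvent and no antimitotic can give a few tetraploids and mixoploids, perhaps through stress, though the rate is poorly known. For potato this is only a suspicion, but the plan isn't ready until it tests it. I'll add ninety nodes shaken alongside the others in 1% DMSO alone, with identical subcultures, and record survival and the ploidy of one shoot per survivor. In place of the fixed threshold, I'll require the treated yield to exceed this group's by Fisher's exact test.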